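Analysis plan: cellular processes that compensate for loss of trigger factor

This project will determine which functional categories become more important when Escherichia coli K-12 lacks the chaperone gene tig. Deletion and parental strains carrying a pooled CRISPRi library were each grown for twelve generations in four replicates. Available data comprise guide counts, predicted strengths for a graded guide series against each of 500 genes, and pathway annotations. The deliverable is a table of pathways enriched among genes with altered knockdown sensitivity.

The conventional input to enrichment would be genes with a large area between their knockdown curves, but that list can omit highly sensitive genes that become more sensitive still. Their curves coincide at maximal depletion and differ only among the weakest guides. Because such genes may cluster in processes such as translation, an entire pathway could appear unaffected. Enrichment will therefore use the union of area hits and weak-end hits.

**Curve fitting.** Fitness will be log2 fold change relative to non-targeting guides, with strength s scaled from 0 to 1. Each gene in each strain will be modelled as f(s) = B/(1 + exp(−H(s − M))), for plateau B, steepness H and midpoint M. The model will allow M below zero and nonzero f(0). Flat, heavily depleted profiles will be retained.

**Gene calls.** The area score will be the mean of f_deletion(s) − f_parent(s). The weak-end score will be f_deletion(0) − f_parent(0), evaluated instead at the weakest common strength where coverage near zero is lacking. A paired bootstrap incorporating replicates will provide 95% intervals. Exclusion of zero by either interval will suffice for candidacy, followed by joint false discovery adjustment. Direction and detecting score will be recorded.

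**Quality control.** Both measures will be plotted between strains. Hits will be assessed against any global shift, with uncorrected results also shown, since correction may remove real effects common to sensitive genes. Weak-end calls will require several concordant weak guides above the detection limit. Genes saturated at every strength in both strains will be labelled unresolved.

**Enrichment.** Negative hits, indicating greater cost in the deletion, and positive hits will be tested separately by Fisher's exact test against all resolved genes, correcting for multiple pathways.

**Confirmation.** The gain from a second score is not well established, so pathways that depend on it will be flagged. Representative genes will be retested with non-targeting, weak and strong guides, expecting separation with weak guides and impairment of both strains with strong ones.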